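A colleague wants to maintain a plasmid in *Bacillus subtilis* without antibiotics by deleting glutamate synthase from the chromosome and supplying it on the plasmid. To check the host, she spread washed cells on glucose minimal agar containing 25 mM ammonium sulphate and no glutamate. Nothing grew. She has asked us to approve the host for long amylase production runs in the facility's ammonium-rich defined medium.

Approval should wait until she repeats the check with much more ammonium. Ordinary agar is formulated for the efficient native pathway. Aspartase running backwards can substitute after loss of its repressor, AnsR, but needs several times more substrate. Mutants that stay invisible on her plates could therefore grow without the plasmid in the fermenter.

She should prepare glucose minimal agar with 134 mM ammonium sulphate plus 74 mM urea, alongside her original recipe, each addition alone, and the production medium. Each plate should receive about 10⁷ washed, plasmid-free cells and stay at 37°C for at least eight days. Plating more cells on the original agar is a poor substitute, because it leaves any mutants just as short of ammonium.

If colonies appear, she should sequence early and late ones, reconstruct the mutations, and measure growth in the production medium before relying on this marker. If none appear, her report should say that no escape was detected at the listed concentrations and cell numbers.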